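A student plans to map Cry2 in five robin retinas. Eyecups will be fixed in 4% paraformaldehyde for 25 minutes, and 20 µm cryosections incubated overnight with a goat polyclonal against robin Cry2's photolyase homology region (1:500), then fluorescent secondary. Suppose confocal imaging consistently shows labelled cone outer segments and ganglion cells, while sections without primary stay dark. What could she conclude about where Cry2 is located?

The dark control sections show that the signal depends on the primary, which largely excludes aldehyde-induced fluorescence, natural outer segment fluorescence and stray secondary binding. They cannot tell her what the primary binds. A 25-minute fixation could mask some epitopes, but that would mainly hide signal.

The bigger concern is the antigen. The photolyase homology region is the conserved part of cryptochromes, roughly 80% identical between Cry1 and Cry2 and substantially shared with Cry4. A polyclonal against it probably includes antibodies recognising those relatives, and diluting to 1:500 will not remove them. Cry1a and Cry4 are both expressed in robin retina and are plausible cone proteins, so even moderate cross-reactivity could explain an entire labelled compartment. It would also repeat faithfully in all five retinas.

She can therefore conclude that cone outer segments and ganglion cells contain material recognised by this antibody, probably cryptochrome, but cannot yet assign either signal to Cry2. I would test it on identically fixed cells expressing robin Cry1a, Cry1b, Cry2 or Cry4, then confirm the retinal pattern with an antibody against Cry2's divergent C-terminal tail. Blocking with the immunogen would not settle it, because that also removes the cross-reacting antibodies.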